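A microbiologist would naturally assume that bacteria able to outgrow an oxidant in broth will manage the same concentration on agar. With diamide, the plates can stay bare, probably because a dense culture uses the chemical up and lone cells cannot.

An imaging lab may equally expect a new, faster calcium indicator to match the old one's peak signals. Healthy neurons then look weak, as short peaks fall between frames and probably accumulate less during repeated firing.

In each case, the familiar system sets the expectation too high.

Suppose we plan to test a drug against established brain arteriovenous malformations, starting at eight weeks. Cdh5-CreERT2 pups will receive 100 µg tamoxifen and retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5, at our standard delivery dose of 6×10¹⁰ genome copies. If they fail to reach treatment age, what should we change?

A standard has crossed between purposes here, bringing the old purpose's scale with it. Like the broth concentration and the old peak norm, our delivery dose is too large. It is designed for broad transduction, but lesions probably grow from rare initiating events. Expect it to kill pups by about three weeks, which could wrongly rule out adult drug testing.

The roughly tenfold cut that suits diamide plates is insufficient here. Even 1×10⁹ copies gives nearly 60 lesions and reduced survival. Dose for the lesion count instead:

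1. Aim for 3×10⁷ copies, which gives about two lesions and adult survival.
2. Prepare 3×10⁹ copies/mL in PBS with 0.001% Pluronic F-68, and inject 10 µL.
3. Since the evidence is sparse, also pilot 1×10⁷ and 1×10⁸ with each lot.
4. Confirm counts and survival through the treatment period.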